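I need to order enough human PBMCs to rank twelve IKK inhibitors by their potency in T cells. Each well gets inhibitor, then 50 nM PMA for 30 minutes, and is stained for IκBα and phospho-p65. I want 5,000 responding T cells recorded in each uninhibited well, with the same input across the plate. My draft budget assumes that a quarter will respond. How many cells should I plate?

Budget for essentially all T cells responding. PMA activates NF-κB through protein kinase C without the ionomycin needed for cytokine production, so your assumption inflates the order about fourfold.

Divide 5,000 by the T cell fraction and by your recovery. If each is one half, plate 20,000 PBMCs, or more if pellet handling requires it. B cells should also shift throughout, while monocytes will show no robust response.

Evidence across donors is thin, so check recovery and the whole-peak shift with a vehicle and PMA pair before ordering.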